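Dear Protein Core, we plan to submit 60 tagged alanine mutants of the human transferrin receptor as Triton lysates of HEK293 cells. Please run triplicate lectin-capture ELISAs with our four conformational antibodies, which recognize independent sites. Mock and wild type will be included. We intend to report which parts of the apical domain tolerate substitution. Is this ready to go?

Dear colleagues,

All your evidence would come from one presentation of the receptor, while your conclusion concerns its fold in general. Getting a protein onto a plate may select among molecules or change their exposed surfaces, and triplicates would share any such bias.

Detergent lysis with lectin capture can make a sensitive region look tolerant when cell staining would flag many of its mutants. The reason is unknown, and we can't predict whether your domain is affected, but you could overstate its tolerance.

ELISA passes need confirmation on membrane-associated receptor, so please also send fixed cells for all 60. We will permeabilize them for flow cytometry and titrate both assays on wild type. After setting aside mutants below about 40% expression, we will flag those with all four antibodies below 50% in each format. Claim tolerance only where binding holds in both.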